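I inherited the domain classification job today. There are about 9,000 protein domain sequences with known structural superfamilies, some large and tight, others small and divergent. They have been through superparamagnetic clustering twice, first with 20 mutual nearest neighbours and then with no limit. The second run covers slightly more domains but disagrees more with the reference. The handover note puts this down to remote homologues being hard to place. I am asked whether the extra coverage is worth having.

I can't judge that from totals. Lifting the limit rewired domains that were already clustered, and they could account for most of the damage even if the remote homologues are largely correct. That pattern has little testing behind it, so I'll measure it here.

I'll label each cluster of four or more by the superfamily that at least half its members share, then count false positives plus false negatives separately for shared, gained and lost domains:

Error change = change among shared + errors among gained − former errors among lost.

If the shared term dominates, I should be able to keep the coverage by protecting earlier assignments. I'll begin at K=2, sweep temperature, and take every cluster that melts without yielding two subclusters of three or more. Each gets frozen and replaced by its member with the lowest total distance to the rest. Those representatives join the unassigned domains at K=6, and I repeat for 20, 64 and unlimited neighbours, always scoring representatives where they first landed.

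Early mistakes will be frozen too, so I'll compare each round's coverage and (FP+FN)/(TP+FN) with both existing runs.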